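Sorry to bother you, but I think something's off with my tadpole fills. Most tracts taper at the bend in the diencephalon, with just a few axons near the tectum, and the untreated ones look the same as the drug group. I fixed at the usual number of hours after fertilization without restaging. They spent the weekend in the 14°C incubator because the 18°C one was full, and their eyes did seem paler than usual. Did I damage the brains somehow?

Damage is unlikely. Your tadpoles were most probably just younger than usual, because Xenopus develop much more slowly at 14°C, and a weekend there could leave them roughly a day behind. Pale eyes fit that, as does seeing the same pattern in controls. Retinal axons pass the mid-diencephalic bend around stage 35/36, reach the tectum around 37/38 and innervate it by 40, so you seem to have caught them on their way.

To check, stage any remaining fixed animals against Nieuwkoop and Faber, using eye pigment, gills and gut shape. Then look at the axon tips at high power. Growth cones indicate young, fully labelled axons. If the animals really are stage 40 and the label fades without distinct tips, suspect incomplete fills, and repeat with fresh tracer and longer transport.

This batch cannot tell you whether the drug affects tectal entry, so don't count it as a negative result, particularly as the treatment may have covered earlier stages than intended. If you have live untreated siblings, let them reach stage 40 and fill a few, which should give your usual tracts.

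For the repeat, both treat and fix by stage. If you need the 14°C incubator again, moving them to 20 to 22°C afterwards will speed them along. When scoring at stage 40, divide each tract's greatest width beyond the bend by its width at the bend, since a drug can stall many axons there while the rest reach the tectum. Controls should be near 1. If treated tracts score lower, check that axons end at the bend.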